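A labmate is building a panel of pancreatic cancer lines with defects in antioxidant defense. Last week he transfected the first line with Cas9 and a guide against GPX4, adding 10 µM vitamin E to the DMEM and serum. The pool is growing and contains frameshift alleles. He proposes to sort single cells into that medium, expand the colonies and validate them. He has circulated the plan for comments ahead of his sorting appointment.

The customary approach is to protect such knockouts with a lipid antioxidant, and its weakness is that it assumes they die by ferroptosis. That assumption can fail when the deleted gene is GCLC. Pancreatic cancer cells unable to synthesize glutathione die largely by apoptosis, and cloning them calls for fresh 3 mM reduced glutathione together with 100 µM β-mercaptoethanol.

His guide targets GPX4. These cells still make glutathione but lack the enzyme that uses it to remove lipid peroxides. They do die by ferroptosis, so vitamin E is the right support and the GCLC recipe should not be carried over. He can go ahead as follows.

1. He should keep 10 µM vitamin E in the medium during recovery, in the collection plates and throughout expansion, renewing it at each medium change.
2. He should sort one cell per well and carry parental cells alongside in the same medium, so that later comparisons are not confounded by the supplement.
3. He should allow slower colonies time to appear and expand several independent clones.
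4. He should confirm disruption by sequencing and loss of GPX4 protein by immunoblotting, then freeze early stocks.
5. He should wash spare cultures of each clone and grow them with or without vitamin E, following viability for up to 96 hours. BODIPY C11 oxidation should be measured early, before most cells are lost, with a known ferroptosis-positive sample for reference.

Laboratories do not all see the same behavior in these pathways, which makes that last check worthwhile. He should expect lipid peroxides to rise and cells to die after withdrawal, with vitamin E preventing both. If that is what he sees, the clones can remain in his chosen medium for routine culture. His sorting appointment can stand.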